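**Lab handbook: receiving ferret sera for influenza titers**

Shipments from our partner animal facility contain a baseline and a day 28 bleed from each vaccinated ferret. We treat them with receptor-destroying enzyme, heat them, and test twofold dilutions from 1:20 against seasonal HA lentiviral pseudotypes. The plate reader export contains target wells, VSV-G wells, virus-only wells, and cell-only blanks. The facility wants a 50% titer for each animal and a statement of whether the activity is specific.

Light in these wells comes from reporter entry, so anything in serum that blocks entry looks like neutralization. Ferret sera can block VSV-G nonspecifically even after our pretreatment, making a good shipment look faulty.

1. **Start with RdPro as the control.** This RD114-derived envelope appears to escape the inhibition, though documentation is scant.
2. **Try both envelopes on several bleed pairs first.** Use our normal cells, backbone, and treatment across all dilutions. Include 1:20, because dilution can hide the effect.
3. **Score each virus independently.** Use 100 × (sample − blank) / (virus-only − blank), because normalizing to an inhibited control lowers titers.
4. **Approve a control that is level near 100%.** Virus-only scatter sets the allowance, since it reflects assay noise. VSV-G may stay if it passes.
5. **Read the pattern before rejecting sera.** A VSV-G drop does not void titers when RdPro is level and baseline sera spare HA. If both controls drop, check toxicity and general inhibition. If baseline sera inhibit HA, check residual inhibitors and exposure history.
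6. **Requalify after changing supplier or treatment.** Either may alter the inhibition.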